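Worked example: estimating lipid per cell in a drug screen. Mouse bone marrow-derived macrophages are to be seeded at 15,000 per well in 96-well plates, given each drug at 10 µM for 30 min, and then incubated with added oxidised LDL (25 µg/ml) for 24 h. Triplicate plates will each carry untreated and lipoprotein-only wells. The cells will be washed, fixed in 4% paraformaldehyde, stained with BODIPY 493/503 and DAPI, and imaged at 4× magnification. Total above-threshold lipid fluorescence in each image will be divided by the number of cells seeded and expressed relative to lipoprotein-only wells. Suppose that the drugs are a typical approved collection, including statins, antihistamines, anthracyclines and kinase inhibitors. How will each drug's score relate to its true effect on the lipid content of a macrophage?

I notice that dividing by cells seeded assumes that every well retains the same fraction of its cells. That is reasonable for harmless treatments, but this collection is applied at 10 µM for a day. Anthracyclines and some kinase inhibitors will kill or detach many macrophages, and washing removes them. The score is then approximately the true relative lipid per cell multiplied by the relative number of cells remaining. A drug that leaves 30% of the cells with unchanged lipid scores 0.3, looking like a strong hit. Triplicate plates will reproduce that error.

Could crowding itself change lipid per cell? Sparser cells have more oxidised LDL available each, but I'd expect that to be modest beside a severalfold loss of cells.

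The stain also assumes that green fluorescence means stored neutral lipid. Anthracyclines fluoresce and may leak into that channel, while cationic amphiphiles, including some antihistamines, cause lysosomal lipid accumulation that may alter staining. These affect particular compounds, whereas cell loss affects every toxic one.

So I expect scores to track lipid roughly for drugs that leave cell number intact, but to be falsely low for toxic or detaching drugs, which will crowd the list of apparent lipid-lowering hits and may conceal real increases. I would divide by the DAPI nuclei counted in the same image, report that count alongside the score, and flag wells below roughly 70–80% of control. I'd then retest hits at non-toxic doses, with unstained drug-treated wells to check their fluorescence.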